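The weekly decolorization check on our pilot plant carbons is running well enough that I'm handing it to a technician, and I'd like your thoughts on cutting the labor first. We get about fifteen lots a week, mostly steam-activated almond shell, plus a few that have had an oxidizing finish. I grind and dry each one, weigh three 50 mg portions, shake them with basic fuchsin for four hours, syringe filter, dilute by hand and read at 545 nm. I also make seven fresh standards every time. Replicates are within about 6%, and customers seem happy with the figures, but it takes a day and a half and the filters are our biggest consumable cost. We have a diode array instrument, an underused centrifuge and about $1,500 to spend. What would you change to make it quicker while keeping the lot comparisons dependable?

I'd replace the filters with the centrifuge first. Shake directly in polypropylene centrifuge tubes, then spin at about 3,000 to 4,000 g for ten minutes. Record 750 nm alongside 545 nm to flag carbon fines, and respin or filter only those samples with a raised baseline. The oxidized lots are likeliest to need it.

Spend the money on a bottle-top dispenser and a good pipette for one fixed dilution. A 1 mm cell could eliminate dilution if you currently dilute about tenfold or less. Replace the weekly calibration with a blank and independent low and high checks, recalibrating with each new dye stock or when a check misses by more than 5%.

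Keep the four-hour shake, since it is unattended and shortening it can reorder the lots. Dry samples the night before, and keep the grind and pH consistent, because oxidized carbons can shift pH and so change fuchsin uptake. Include a retained reference carbon and a dye-only tube in every batch.

Harshly oxidized char can shed brown material that seems to bind some dyes and shift their bands, probably overstating removal even after blank subtraction. Yours may not, so scan each oxidized lot's supernatant, subtract its carbon-only blank and compare with the dye-only spectrum. If the peak position or shape differs, have the technician withhold that figure and refer the lot to you.

Before handing over, run both methods for two weeks, including oxidized lots. Filters can bind fuchsin, so centrifuging may give slightly lower removal figures. Once the methods agree or you know the offset, move to duplicates, repeating pairs that differ by over 10% and lots near a specification limit.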